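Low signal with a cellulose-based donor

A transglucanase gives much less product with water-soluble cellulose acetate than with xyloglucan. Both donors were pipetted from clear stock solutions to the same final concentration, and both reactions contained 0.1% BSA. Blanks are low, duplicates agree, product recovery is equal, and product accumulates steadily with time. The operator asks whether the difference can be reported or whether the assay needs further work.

Report the difference. Routine 0.1% BSA can give misleadingly low activity when the donor is insoluble cellulose, such as paper or cotton, probably because fibres trap the enzyme. That case calls for titrating BSA into the percent range and checking retention. Here the cellulose acetate is dissolved, as is the xyloglucan, so neither reaction contains fibres. Keep the existing mix, subtract the blanks, and divide the cellulose acetate rate by the xyloglucan rate. State the assay conditions and name the derivative, since the result does not describe native cellulose.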